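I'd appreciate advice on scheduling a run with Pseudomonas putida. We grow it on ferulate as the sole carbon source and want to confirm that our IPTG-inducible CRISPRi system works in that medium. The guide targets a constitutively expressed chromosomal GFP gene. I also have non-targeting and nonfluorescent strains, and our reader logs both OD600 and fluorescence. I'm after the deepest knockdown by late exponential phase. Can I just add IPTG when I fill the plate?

Yes, add it at inoculation. Delaying induction is worth testing when the repressed gene is needed to consume the sole carbon source, because cells with weak knockdown may then outgrow the rest as the culture leaves lag. Your guide targets GFP, which plays no part in ferulate breakdown, so weakly repressed cells get no such advantage. Waiting would only leave fewer doublings to dilute the GFP already present.

Wash exponential precultures and dilute them into ferulate medium with your usual IPTG dose. Set up all three strains with and without inducer, along with medium blanks. Use a small inoculum, since GFP is stable and may need more than six doublings to approach its lowest level. Read both channels every 15 minutes until growth plateaus.

Subtract the nonfluorescent strain's signal at matching density, then divide by blank-corrected OD. Express the result relative to the induced non-targeting strain at a similar late exponential OD. If fluorescence per OD is still falling at that point, passage into fresh medium with IPTG and measure again.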